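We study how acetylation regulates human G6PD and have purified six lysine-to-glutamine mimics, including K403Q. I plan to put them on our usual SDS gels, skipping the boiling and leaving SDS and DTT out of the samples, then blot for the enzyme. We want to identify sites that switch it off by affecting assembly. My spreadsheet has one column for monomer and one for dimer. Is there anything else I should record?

Give the dimer three columns, for the top, middle and bottom bands near 116 kDa. An inhibitory mimic may actually gain dimer here. K403Q impairs structural NADP+ binding and persists as a slowly migrating, essentially inactive pair, whereas only about a third of active wild type stays paired. With one dimer column, you could mistake inhibition for activation.

Hold every protein, including wild type, at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. After blotting, subtract background and express each of your four columns as a share of their sum. Collect three or more independent runs, then apply one-way ANOVA and Dunnett's test against wild type.

Pursue sites where the top share rises as monomer falls. Assay activity for all six, because an ordinary lane cannot exclude inhibition.

This pattern has not held uniformly across labs, so see whether K403Q reproduces it for you. Also examine hits by size exclusion, and make sure their shift disappears when fully denatured.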